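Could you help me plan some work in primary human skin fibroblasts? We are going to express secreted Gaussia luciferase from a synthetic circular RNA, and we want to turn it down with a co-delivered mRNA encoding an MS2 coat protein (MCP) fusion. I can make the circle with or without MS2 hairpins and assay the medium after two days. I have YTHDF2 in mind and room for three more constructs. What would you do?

Use those three places for CNOT7-MCP, DCP1A-MCP and Flag-MCP. Deadenylation and decapping factors are easily overlooked for an RNA without ends, but tethering CNOT7 or DCP1A removes over 90% of a synthetic circle's luciferase output in cultured human cells. That strength is not established for primary cells or your payload, so let your own circle decide.

1. Keep YTHDF2 in the panel, and make all four fusions as capped, tailed mRNAs with 5-methylcytidine and pseudouridine.
2. Deliver each with the hairpin circle and, separately, the hairpin-free one. Include a hairpin-free firefly reference circle, starting at 6:1:1 effector, target and reference.
3. At 48 hours, divide Gaussia signal in the medium by firefly signal in the lysate, then by the matching mean Flag-MCP ratio. Do not substitute inactive CNOT7 for Flag, as it still represses.
4. If raw hairpin-free output drops, reduce the dose and check toxicity. If nothing represses, check fusion expression and hairpin placement.

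Take forward whichever fusion lowers output most while depending on the hairpins.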